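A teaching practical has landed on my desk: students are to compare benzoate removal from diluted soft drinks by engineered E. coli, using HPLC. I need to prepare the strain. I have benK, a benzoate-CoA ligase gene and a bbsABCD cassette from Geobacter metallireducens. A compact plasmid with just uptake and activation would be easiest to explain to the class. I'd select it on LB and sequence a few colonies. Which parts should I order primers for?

I need primers for all of them. Although the drinks come much later, the compact design runs into trouble at cloning. E. coli on rich medium with no added benzoate gives no correct clones of benK plus the ligase, despite tolerating each separately. With the benzoyl-CoA-consuming enzymes encoded by bbsABCD alongside, the plasmid can be made and keeps uptake and activation.

Why would more genes help? Most likely, a little unintended expression turns trace benzoate into benzoyl-CoA, locking away CoA that a consumer would free. It is also possible that the added DNA just alters how the operon is expressed or assembled. I don't have to resolve that to choose a design, because the larger construct is the obtainable one under either explanation.

So I'll join everything in one reaction, with no transporter-plus-ligase intermediate. I'll sequence the candidates and assay thioester formation, then check that added benzoate slows them more than a matching strain without the transporter. That guards against handing out an inactive mutant. I'll develop the practical around the strain with the full cassette.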